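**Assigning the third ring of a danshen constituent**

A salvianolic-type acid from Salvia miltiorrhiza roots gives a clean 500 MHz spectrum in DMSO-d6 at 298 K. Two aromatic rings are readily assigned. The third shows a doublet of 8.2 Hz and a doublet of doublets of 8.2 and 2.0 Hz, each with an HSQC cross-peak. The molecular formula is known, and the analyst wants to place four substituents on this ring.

The 2.0 Hz splitting has no partner. It points to a meta proton, so the ring may well carry only three substituents.

**Likely cause:** Aromatic and oxymethine signals in this family can become too broad to see in an otherwise sharp spectrum, particularly around an aryl ether next to a carboxyl group. Carbon signals may also disappear, so a blank in the room-temperature HSQC does not exclude a C–H group.

**Remedy:** Regard the present count as a minimum. Put a few microlitres of D2O into the same tube, repeat the proton spectrum and integrate against a sharp one-proton signal. As OH and COOH peaks disappear, watch for new ones, and count them even if they are broad singlets. If carbons or correlations are still lacking, acquire HSQC and HMBC at about 328 K and take carbon shifts from the cross-peaks. Try methanol-d4 or acetone-d6 for stubborn broadening.

**Check:** These conditions rest on few compounds and may need adjusting. Place substituents only when every coupling has a partner and the formula balances.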